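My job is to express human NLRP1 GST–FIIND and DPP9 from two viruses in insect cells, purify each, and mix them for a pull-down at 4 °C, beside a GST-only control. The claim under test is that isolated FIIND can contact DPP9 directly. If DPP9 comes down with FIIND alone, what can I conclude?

This resembles experiments in which a first sign of association stands in for a completed assembly. That misleads when the conclusion depends on some further step that the assay cannot see.

For these proteins, the further step would be entry of free UPA into DPP9's active site. Autocleaved FIIND holds on to its UPA, so pull-downs can succeed while SEC–MALS shows only DPP9 dimer. Labs report mixed results, and anyone seeking ternary complex should check its mass with and without separately expressed SUMO–UPA.

My claim, however, ends at contact, which is exactly what I am measuring. It holds whether or not any UPA is released. I'll run the pull-down as written and compare it with the planned GST lane. If DPP9 appears only with FIIND, I'll report that the two bind directly.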